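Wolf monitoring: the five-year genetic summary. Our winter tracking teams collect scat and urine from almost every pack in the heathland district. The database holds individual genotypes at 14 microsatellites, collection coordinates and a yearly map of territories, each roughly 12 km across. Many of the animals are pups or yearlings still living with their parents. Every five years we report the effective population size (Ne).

Thin first-degree relatives only within about one territory, here 12 km.

1. Drop one member of each such pair, because undispersed young inflate sibling frequency.
2. Estimate sibship Ne in COLONY.
3. Repeat at narrower and wider distances, recording sample sizes. Theory predicts that wider thinning raises Ne, but in a near-census, going from 10 to 25 km can lower it by a third or more.
4. Favour the distance that tracks demographic Ne, roughly the pack count for European wolves, across periods. Evidence for the drop is limited, so this local check matters.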